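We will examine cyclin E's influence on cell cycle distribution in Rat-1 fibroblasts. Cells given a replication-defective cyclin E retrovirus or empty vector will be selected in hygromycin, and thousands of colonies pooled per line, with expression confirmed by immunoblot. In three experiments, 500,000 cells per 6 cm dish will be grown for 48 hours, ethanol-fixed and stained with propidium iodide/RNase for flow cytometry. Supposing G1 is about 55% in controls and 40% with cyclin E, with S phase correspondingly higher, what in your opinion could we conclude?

Propidium iodide staining after RNase treatment measures DNA content, giving the proportions of cells in G1, S and G2/M. Cyclin E activates CDK2 to promote entry into S phase, so a shift from G1 to S is the expected effect.

Could infection and hygromycin selection have distorted the baseline? Both lines undergo the same procedures, which makes the empty-vector pool the appropriate comparison. The virus cannot spread, the selected cells are resistant, and growing them into colonies allows many divisions for acute stress to fade. Pooling thousands of colonies also averages out insertion-site effects and clonal quirks. To explain a 15-point difference, the procedure would have to affect one pool much more than the other, and nothing here suggests that.

With expression confirmed and the shift consistent across three experiments, you could conclude that cyclin E overexpression lowers the G1 fraction from about 55% to 40% and correspondingly raises the S fraction in these Rat-1 cultures. G1 occupies a smaller share of the cycle, consistent with earlier entry into S phase.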